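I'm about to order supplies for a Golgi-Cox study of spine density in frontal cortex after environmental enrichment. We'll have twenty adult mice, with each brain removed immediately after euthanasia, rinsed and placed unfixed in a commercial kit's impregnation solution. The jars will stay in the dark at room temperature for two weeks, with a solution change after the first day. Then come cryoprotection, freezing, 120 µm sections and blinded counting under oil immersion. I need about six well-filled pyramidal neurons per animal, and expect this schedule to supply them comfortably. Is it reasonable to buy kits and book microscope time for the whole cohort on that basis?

Is six neurons per animal a demanding target? I do not think so. Golgi-Cox fills only a small fraction of cells, but frontal cortex contains a great many pyramidal neurons. Each mouse will give several sections through the region. Two weeks in the dark, with an early solution change, is a conventional schedule for an adult mouse brain.

What would have to happen for the yield to be poor? Prior aldehyde fixation can impair neuronal filling and favour glial staining. Your brains go in fresh, so that does not apply. Could the solution fail to penetrate? That is mainly a concern for deep structures or larger brains, and your target lies near the surface. Could residual blood spoil things? It can add some vascular background, but rinsed, unperfused tissue is what these kits are normally designed for.

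Might I lose usable cells after staining? Frozen impregnated tissue can crack, but you have included cryoprotection. Sections of 120 µm will cut some dendritic branches. That would trouble me for complete arbor reconstructions. For spine density you need clear, well filled segments, and those should be plentiful. The thickness is also within the reach of many ordinary oil objectives.

Could the method distort the enrichment comparison? Spines pointing above or below the shaft get hidden, so absolute counts will run low. That limitation applies to both groups, and your counting is blinded. I see no strong reason for enrichment to reduce the supply of usable neurons.

None of these failure routes fits your plan well. I am confident, in the ordinary sense for a routine stain, that you will get your six cells per mouse. Buy the kits and book the microscope for the whole cohort.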